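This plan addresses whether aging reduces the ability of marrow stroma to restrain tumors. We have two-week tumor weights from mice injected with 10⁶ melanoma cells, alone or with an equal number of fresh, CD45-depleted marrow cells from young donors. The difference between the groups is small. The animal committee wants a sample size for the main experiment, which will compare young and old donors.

We will calculate the sample size after finding a dose at which young stroma clearly works. Simply powering on the existing difference could demand many mice to study a barely active dose. Suppression can be strong at one stromal cell per ten tumor cells, yet weak at equality and lost at double.

Keeping 10⁶ melanoma cells, we will test ratios of 0, 0.1, 1, and 2, possibly adding 0.03, in about twelve mice apiece. Two-week weight at 0.1 versus 0 is the primary contrast. Findings vary among laboratories, so this check and an independent repeat with matched CD45-positive control cells must come first.

At the confirmed dose, we will use about 16s²/d² recipients per group for 80% power at a two-sided 5% level. Here s is the standard deviation of log weight, and d is the smallest age difference of interest on that scale. Shared donor preparations will require an allowance for clustering.

Old stroma will also be titrated, because failure at one dose would not establish inactivity.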